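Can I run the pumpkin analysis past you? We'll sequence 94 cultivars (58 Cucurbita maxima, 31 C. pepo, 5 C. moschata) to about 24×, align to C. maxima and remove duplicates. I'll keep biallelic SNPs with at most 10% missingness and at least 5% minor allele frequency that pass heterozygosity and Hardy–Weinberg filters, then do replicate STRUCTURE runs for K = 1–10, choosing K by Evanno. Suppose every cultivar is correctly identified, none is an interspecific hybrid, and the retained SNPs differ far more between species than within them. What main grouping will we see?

Let's look at what STRUCTURE was built for: outbreeding populations, each near Hardy–Weinberg equilibrium, typed at loosely linked markers. We have three species of selected, often inbred cultivars, with densely linked SNPs. Could that mismatch manufacture the main grouping? Inbreeding and linkage can create extra clusters and overconfident assignments, but to rearrange the main split they would have to rival the differences between species. We've stipulated that those differences dominate, so PCA or a distance tree, which need no such population model, should recover the same division.

Our filters also assume something like a single species. A pooled Hardy–Weinberg test discards fixed species differences because heterozygotes are missing, while mapping to C. maxima loses divergent regions in the others. That could cost many informative sites, so we should test within species. But the retained SNPs still separate the species strongly by our premise, so this doesn't overturn the result.

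Unequal sampling matters more for the number of clusters. An allele fixed only in our five C. moschata has a frequency of 5.3%, barely above the cutoff, and one missing call among them removes it. Evanno also favours the uppermost split, which here is between the two large samples. Together these could well deny C. moschata its own cluster without mixing up C. maxima and C. pepo.

So we should see grouping by species, most likely with Evanno choosing K = 2 and separating the 58 C. maxima from the 31 C. pepo. The five C. moschata will probably fall mainly with their closer relative, C. pepo, perhaps with partial membership in both clusters, which would not indicate hybrid ancestry. They may separate at K = 3 or above, and should form their own small group in a PCA or tree.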